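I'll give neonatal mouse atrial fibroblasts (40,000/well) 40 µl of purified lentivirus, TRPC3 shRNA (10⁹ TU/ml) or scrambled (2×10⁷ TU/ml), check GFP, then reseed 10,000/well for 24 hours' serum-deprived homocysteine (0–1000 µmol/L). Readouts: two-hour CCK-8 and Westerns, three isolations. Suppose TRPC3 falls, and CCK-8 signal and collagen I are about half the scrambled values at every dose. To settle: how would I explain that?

The obvious reading is that TRPC3 supports fibroblast proliferation and collagen production. A scrambled control would normally account for harm from the infection itself, but only at a matched dose.

Here, 40 µl delivers 4×10⁷ TU of TRPC3 virus and 8×10⁵ TU of scrambled virus. On 40,000 cells, those are multiplicities of 1,000 and 20, a fiftyfold difference. A multiplicity of 1,000 could readily injure primary fibroblasts through particle load, multiple integrations and saturation of microRNA processing, lowering both CCK-8 and collagen I. GFP positivity and reduced TRPC3 don't exclude this, and reseeding equal numbers doesn't restore cell health. The halving also occurs without homocysteine, which fits general toxicity or a basal TRPC3 role, and shows no selective block of the homocysteine response.

I therefore couldn't attribute the result to TRPC3, because knockdown is confounded with viral dose. I'll dilute the TRPC3 stock fiftyfold, run both viruses at a multiplicity of about 20 alongside uninfected cells, and check knockdown and cell death. Only a difference that survives dose matching would implicate TRPC3.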